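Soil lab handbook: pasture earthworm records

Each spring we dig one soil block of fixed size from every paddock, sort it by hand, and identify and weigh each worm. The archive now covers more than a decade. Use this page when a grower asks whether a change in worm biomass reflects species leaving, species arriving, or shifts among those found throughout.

1. Randomly deal each block's worms into two halves. Both share a date, so no decline separates them, whereas reshuffling across years preserves falling totals.
2. Calculate lost, gained and shared-species biomass change between halves, both ways. This measures noise at zero years.
3. Compare years using those same halves, because whole blocks miss fewer species and would not match the baseline.
4. Regress each component on years elapsed, including zero. Departures from that point indicate change.
5. Dig occasional duplicate blocks as a check, since halving is little tested and may understate noise for clumped worms.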